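Imaging a fluorescent lamin is meant to reveal whether it joins the meshwork lining the nucleus. However, many lamins also have a lipid anchor, which can hold a poorly assembling mutant in the right place. The mutant may look normal until the anchor is removed as well.

Silencing a nematode neuron is meant to reveal whether learning uses it. Yet odour learning can survive the loss of one neuron type and nearly vanish when others are silenced with it. Those others probably compensate, although weaker silencing in the first test is also possible.

Both methods record an outcome that can have several supports, so taking one away may show little.

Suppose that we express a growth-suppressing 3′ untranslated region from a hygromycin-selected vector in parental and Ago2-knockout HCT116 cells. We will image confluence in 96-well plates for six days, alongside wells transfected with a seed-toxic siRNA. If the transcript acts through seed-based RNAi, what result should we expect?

Confluence, like lamin position or learning, doesn't show what produced it. Ago2 is the support removed, and the other Argonautes, which can repress without slicing, resemble the anchor or the spare neurons. The transcript may therefore keep suppressing growth and be mislabelled RNAi-independent.

The siRNA wells may recover all the same. Ago2 loss can abolish a transfected siRNA's effect while sparing expressed shRNAs, probably because other Argonautes take them up. Laboratories disagree on this mismatch, so establish what happens in our stocks:

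1. Express at least two known seed-acting shRNAs and a scrambled control, matching the transcript's vector, selection and timing.
2. Confirm expression, and compare each construct with its negative control within each genotype.
3. If the shRNAs fail without Ago2 while the transcript works, record evidence against RNAi.
4. If the shRNAs persist, leave RNAi open. Remove more Argonautes or try another line, and repeat the controls, even in a triple knockout.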